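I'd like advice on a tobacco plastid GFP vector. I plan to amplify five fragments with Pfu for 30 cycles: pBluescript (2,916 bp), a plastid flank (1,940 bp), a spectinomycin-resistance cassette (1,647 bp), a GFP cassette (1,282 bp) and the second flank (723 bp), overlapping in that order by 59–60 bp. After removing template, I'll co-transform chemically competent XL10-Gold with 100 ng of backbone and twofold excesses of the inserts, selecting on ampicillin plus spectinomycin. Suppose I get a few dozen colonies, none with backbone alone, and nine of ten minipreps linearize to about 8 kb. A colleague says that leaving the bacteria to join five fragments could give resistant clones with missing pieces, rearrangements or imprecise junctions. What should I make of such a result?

I'll start with the expected size. The fragments total 8,508 bp, and subtracting five overlaps of about 60 bp gives roughly 8.2 kb, which fits the digests. E. coli can join homologous ends of this length even in recA strains such as XL10-Gold. Five fragments make the process inefficient, so a few dozen colonies is a sensible yield.

Could most of those clones nevertheless lack a piece? Double selection requires the backbone and the spectinomycin cassette, and the empty backbone-only plate argues against background from that fragment. Each end matches its intended neighbour, so skipping a fragment would require a much rarer join without the designed homology. Losing the large flank or GFP cassette would give about 6.3 or 7.0 kb, which should be visible. Losing the small flank would give about 7.5 kb, which is easier to overlook, but I see no reason for that rare event to dominate. A repeated promoter or terminator could provide a shortcut, though the resulting deletion would usually change the size noticeably too.

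What about rearranged or imprecise junctions? Distinct overlaps set both order and orientation, and homologous joining normally preserves the sequence. For your colleague's concern to overturn the result, aberrant events would have to outnumber correct ones while repeatedly giving the right length. The likelier small defects are errors from the long primers or PCR. Even with Pfu, I would roughly expect a point mutation in a tenth to a third of clones across 8 kb, which affects the choice of clone.

I would take this as a successful assembly, with most or all of the nine having the intended structure and the tenth representing the occasional failure your colleague describes. Confirm two or three with a multi-cut digest, sequence the whole plasmid, and use an error-free clone for plastid transformation.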